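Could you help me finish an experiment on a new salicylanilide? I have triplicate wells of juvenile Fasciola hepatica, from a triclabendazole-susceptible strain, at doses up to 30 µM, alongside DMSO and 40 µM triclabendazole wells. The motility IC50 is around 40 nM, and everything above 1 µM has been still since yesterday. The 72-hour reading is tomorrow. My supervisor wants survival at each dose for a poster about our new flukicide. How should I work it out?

Keep the parasites tomorrow and stain them for viability, because your survival figures must come from a test independent of movement. Salicylanilides can leave juveniles motionless but alive for days, even at about a thousand times the motility IC50. Counting still flukes as dead could therefore turn a mostly living well into "0% survival".

1. Take the 72-hour motility reading against DMSO wells read at the same time, since control activity changes during culture.
2. Immediately wash those same parasites three times with phosphate-buffered saline at 37°C.
3. Add fluorescein diacetate to 0.5 µg/mL and propidium iodide to 4 µg/mL. Incubate for 20 minutes at 37°C in the dark, then image both channels.
4. Score green flukes without red as viable, and red flukes without green as dead. Green shows active enzymes, while red shows damaged membranes. List ambiguous individuals separately.
5. Confirm that the DMSO controls are green and the triclabendazole controls are red. If either fails, resolve that before interpreting the other wells.
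6. Calculate percentage viability as 100 × viable parasites / parasites examined. Give counts and replicates for every dose, separately from motility.

On the poster, label 40 nM as the IC50 for motility inhibition. Describe still, green juveniles as "immobilised but viable at 72 hours", and use "flukicidal" only for doses where staining confirms death. If you cannot stain, report the number moving and put "not determined" for survival. Another round of movement readings would not fill that gap.

The evidence on how many immobilised juveniles survive is thin, so there is no correction factor to borrow. Your own staining must supply the number. Green staining also does not prove that a fluke can recover or infect. To test recovery, wash the drug out of separate wells and continue culture. Even if your compound only paralyses, it may still be useful.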